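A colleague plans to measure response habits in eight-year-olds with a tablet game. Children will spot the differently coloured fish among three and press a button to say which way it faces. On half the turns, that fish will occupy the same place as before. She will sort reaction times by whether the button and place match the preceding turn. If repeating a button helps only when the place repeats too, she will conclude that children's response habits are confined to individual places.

Her sorting reaches back just one turn, while her conclusion covers everything a child has recently done. Sparse colour search with frequent position repeats is where those two come apart. The immediately preceding response helps essentially only in the same place, whereas older responses also help elsewhere. Children need not show the adult pattern, but her analysis would look the same whether or not they had this later transfer.

She should pair each turn with each of the eight before it and retain pairs with different target places. For every child, she should subtract button-repeat from button-switch times, once for adjacent turns and once for lags 2 to 8 together. A place-specific account can stay if both group confidence intervals fall below a meaningful benefit chosen beforehand.

If either does not, she should model the entire sequence, letting each press leave a fading starting bias that weakens with distance. AIC can then rank this against uniform transfer and no transfer, with matching colour and position rules.

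I recommend approving the game and requiring the longer analysis before any claim of confinement.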